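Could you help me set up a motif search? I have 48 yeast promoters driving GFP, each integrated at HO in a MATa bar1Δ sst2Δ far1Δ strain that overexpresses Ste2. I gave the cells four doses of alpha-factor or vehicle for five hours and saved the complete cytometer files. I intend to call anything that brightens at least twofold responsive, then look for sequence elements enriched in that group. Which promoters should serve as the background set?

The usual approach is to split promoters by their treated-to-untreated fluorescence ratio, but that could fill your responsive group with unregulated sequences. Pheromone raises reporter protein per cell generally, by roughly three- to fourfold in strains as sensitized as yours. An indifferent promoter could pass your cutoff, and a repressed one could look flat. This boost increases with dose and needs Ste12, just as true induction does. It also persists in far1Δ cells, which still shmoo.

Rebuild the groups before searching.

1. Integrate PGK1 and TDH3 promoter fusions to the same GFP at HO in your background. Run them and a GFP-free strain beside the library at every dose.
2. Record side scatter (SSC) as a proxy for size and shape, and make sure your gates keep shmoos.
3. Subtract the signal of the identically treated GFP-free strain to obtain F. The raw ratio is R = F(treated)/F(vehicle).
4. Using linear values, calculate N = F/SSC and then N(treated)/N(vehicle). Both constitutive controls should come out near one. Otherwise, scatter has not captured the boost adequately.
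5. Take the controls' raw ratio at each dose as B. Cross-check every promoter with R/B, carrying replicate uncertainty from both terms.
6. Classify promoters clearly above one after correction as candidates for induction, and those clearly below as candidates for repression. Confirm them by measuring mRNA, and report raw and corrected ratios together.
7. Search the induced group for motifs, using the promoters near one as background. Keep repressed and uncertain promoters out of both sets.

Your saved scatter values allow a preliminary look today, but the new controls matter most. The boost varies with strain, dose and time, so simply raising your cutoff to fourfold would not solve the problem.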